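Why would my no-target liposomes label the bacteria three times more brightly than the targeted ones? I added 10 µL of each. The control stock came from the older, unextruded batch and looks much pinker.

Most likely you added much more dye with the control. Equal volumes aren't equal doses, and extrusion often loses lipid to the membrane and dead volume, which fits the pinker stock.

Size is probably contributing too. Unextruded liposomes are large and multilamellar, so each one that sticks carries far more dye. They can also pellet with the bacteria and survive your washes without binding at all. Less likely, the older batch has degraded and is transferring dye to the cells.

Two quick checks will sort this out. Dilute each stock 1:100 in 1% Triton X-100 and read the fluorescence, which removes scattering and self-quenching from the comparison. A roughly threefold difference would make dose a sufficient explanation. Then take each stock through your spins without bacteria. A pink or fluorescent pellet means you're collecting liposomes by sedimentation.

For the repeat, extrude the control through the same pore size, usually 11 to 21 passes at 100 nm above the lipid transition temperature. Better still, make both fresh from one lipid mix with the same dye percentage. Match them by fluorescence in detergent, check size by DLS if you can, and compare three or four doses.

If the matched control still wins, look at surface charge, since cationic liposomes stick readily to bacteria, and block with 1% BSA. For now, this result doesn't tell you that targeting has failed.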